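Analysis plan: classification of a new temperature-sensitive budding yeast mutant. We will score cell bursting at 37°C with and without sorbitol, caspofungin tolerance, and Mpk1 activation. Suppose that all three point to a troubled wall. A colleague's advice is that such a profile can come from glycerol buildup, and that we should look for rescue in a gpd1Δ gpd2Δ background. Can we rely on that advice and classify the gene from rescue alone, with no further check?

No. Trapped glycerol does produce this profile in S288c diploids missing RGC1 and RGC2, and stopping its synthesis relieves it. How often that holds for other mutants is unsettled, and a real wall defect might also be rescued. We will therefore begin by quantifying glycerol per A600 in unstressed, exponentially growing YPD cultures, alongside wild type and fps1Δ, and checking for slow Zymolyase digestion. A several-fold excess will trigger the double GPD deletion, in both our strain and an established wall mutant. With normal levels, we will pursue a wall or signaling defect.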